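A cleanup distorts a profile whenever it removes more of some members than others. Today's reading concerned food bacteria counted by sequencing the gene gyrB. In many species the primers mostly copy a related gene, parE, so deleting those reads as junk makes those species seem scarce.

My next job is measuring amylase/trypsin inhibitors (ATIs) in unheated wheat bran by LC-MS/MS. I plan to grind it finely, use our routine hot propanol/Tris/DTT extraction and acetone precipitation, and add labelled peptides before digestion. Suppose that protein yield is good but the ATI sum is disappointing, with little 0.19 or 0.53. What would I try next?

My residue and acetone supernatant could be the deleted reads, and those two inhibitors the undercounted species. I might blame the bran for a shortage I had created. Unlike reads, though, lost protein can't be restored at the computer, and digestion could also be responsible.

With flour, gentle bicarbonate can give more ATI than our harsher routine, especially those two. Experience elsewhere is mixed, and bran needs its own test. I'll extract 50 mg twice with 0.5 mL of 50 mM ammonium bicarbonate, pH 7.8 (30 minutes, room temperature), pool and vacuum-dry. I'll run replicates beside the routine method, compare every ATI, and assay the acetone supernatant and re-extracted residue to look for the loss.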